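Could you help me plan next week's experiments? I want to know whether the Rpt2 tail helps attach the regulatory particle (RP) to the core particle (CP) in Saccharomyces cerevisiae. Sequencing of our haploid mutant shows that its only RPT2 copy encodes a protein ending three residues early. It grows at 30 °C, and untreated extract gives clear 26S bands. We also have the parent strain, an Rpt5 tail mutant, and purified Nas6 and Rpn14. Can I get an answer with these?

Yes, your strain is suitable. Rpt2 truncations can mislead when only the final residue is missing, because those proteasomes resist Nas6 even though the tail contributes to stability. Your protein ends three residues early, so its entire HbYX docking motif is gone and you can run the standard challenge.

1. Make extracts of the parent, your mutant and the Rpt5 mutant in buffer containing 1 mM ATP and 5 mM magnesium chloride. Keep ATPγS out of this buffer, since it hides nearly all of the response.
2. Divide each extract into equal portions and add Nas6 at 0, 0.1 and 1 µM. You need this challenge because loosened proteasomes can remain assembled in untreated extract.
3. Set up two more portions as controls. Give one Rpn14 in place of Nas6, and preincubate the other with ATPγS before adding Nas6. Neither should show dissociation.
4. Run native gels and immunoblot for both RP and CP. Do not rely on a peptidase overlay alone, as a shortened tail can also impair gate opening.
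5. Compare every lane with the untreated portion from the same strain. Score dissociation when doubly capped proteasomes decline and free RP rises. The Rpt5 mutant should respond strongly, while the parent should hold steady.
6. Expect a more modest change for Rpt2. If it is faint, increase the dose, keeping the parent alongside. Wild type withstands 10 µM Nas6.
7. For support in living cells, overexpress Nas6 in the mutant and parent, and compare growth at high temperature with empty-vector controls.

If your mutant responds and the parent does not, conclude that the tail helps stabilize the interface. Keep the claim qualitative, because these gels neither measure affinity nor reveal whether Nas6 forces particles apart or captures RP that has already come off.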